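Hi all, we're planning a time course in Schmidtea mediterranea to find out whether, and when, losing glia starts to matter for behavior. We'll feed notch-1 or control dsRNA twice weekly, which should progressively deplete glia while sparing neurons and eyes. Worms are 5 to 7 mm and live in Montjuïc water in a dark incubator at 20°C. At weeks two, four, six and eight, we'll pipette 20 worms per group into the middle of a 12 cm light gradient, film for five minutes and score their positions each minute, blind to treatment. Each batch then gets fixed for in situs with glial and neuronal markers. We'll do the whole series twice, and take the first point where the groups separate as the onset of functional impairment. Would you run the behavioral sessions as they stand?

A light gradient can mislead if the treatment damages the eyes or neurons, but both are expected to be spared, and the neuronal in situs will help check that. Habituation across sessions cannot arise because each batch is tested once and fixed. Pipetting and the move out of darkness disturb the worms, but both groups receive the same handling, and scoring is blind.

What would it mean, though, if the groups had not separated at week four? It would show that worms fresh from a dark incubator can crawl 6 cm away from light within five minutes. Intact eyes and neurons might suffice for that, even if support functions such as transmitter clearance were already failing. The date of onset could thus depend on how demanding the test is, and this plan uses only an easy one.

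Nothing in the design reveals whether a harder test would change the answer. Experimental evidence, so far limited, indicates that it can. Glia-depleted planarians can look nearly normal at rest, yet become slow or unable to find the dark after sustained shaking and illumination that controls tolerate. Failed clearance is only a suspected explanation.

The sessions need a second run at each time point. After the planned recording, give both groups 20 minutes on an orbital shaker at 50 to 100 rpm under direct light, then promptly film them again before fixing. Pilot those settings on spare controls and ease them if light avoidance suffers. Date the onset from the first point at which knockdown worms deteriorate more than controls in both series, and report the rested results alongside. Because Notch also acts in other tissues, attributing the deficit to glia remains provisional.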